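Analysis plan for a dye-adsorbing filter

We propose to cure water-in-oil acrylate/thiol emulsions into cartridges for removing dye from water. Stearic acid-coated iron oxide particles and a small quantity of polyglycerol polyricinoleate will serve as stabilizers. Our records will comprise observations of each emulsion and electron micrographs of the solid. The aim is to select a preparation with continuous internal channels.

The customary starting point would be a single oil phase holding both stabilizers. We will not rely on that alone. With coated hydroxyapatite in these monomers, surfactant introduced just before the final water gives stable emulsions and, at moderate loading, connected pores. Preliminary observations in that system associate premixing with failed emulsions and addition after the water with closed pores. Timing will therefore be our primary comparison.

We will borrow the hydroxyapatite formulation as a starting point.

1. Each batch will use two lots of neopentyl glycol diacrylate (90 mol%) and 1,4-butanedithiol (10 mol%), both carrying 8.5 wt% sieved particles. One will contain 1 wt% benzoyl peroxide, and its partner 1 wt% trimethylaniline.
2. Aqueous calcium chloride (1% w/v), totaling 68.5% by volume, will enter each lot in three portions, shaken in 25-second bursts.
3. Surfactant (2.5 wt%, cut with an equal mass of thiol) will enter before portion one, before portion three, or after portion three. All arms will receive equal mixing, including shaking after the surfactant.
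4. Paired emulsions will be blended by static mixer and cured at 37 °C overnight.

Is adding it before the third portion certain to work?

No. Results differ between labs, the mechanism is unknown, and transfer to iron oxide has not been established. Even the closed pores after final addition could stem from insufficient surfactant or mixing rather than timing. That is why we will run all three arms under matched conditions.

We will first classify each batch as stable or separated. Stable batches will then be cured, fractured and scored for windows, because an intact emulsion may still become an impermeable solid.

Should all arms separate, we will reexamine the coating and mixing equipment. Should all stable arms lack windows, we will explore lower particle or higher surfactant content. Otherwise, the simplest stable arm with open pores will advance to dye testing.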